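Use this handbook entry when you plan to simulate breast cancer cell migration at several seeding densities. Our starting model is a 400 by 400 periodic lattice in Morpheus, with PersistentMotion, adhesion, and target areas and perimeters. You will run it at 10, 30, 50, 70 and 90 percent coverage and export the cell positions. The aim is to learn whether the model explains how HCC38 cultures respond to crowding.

The slope of speed against density in this 2D model depends on whether cells must stay connected. It is positive without that requirement and negative with it, so a rising curve alone cannot establish a mechanism.

1. Prepare two files that differ only in ConnectivityConstraint, so that no other change can explain a difference.
2. Confirm that an isolated constrained cell migrates, because immobile cells make the comparison meaningless.
3. Run both files at all five coverages, since the whole trend is what you will interpret.
4. Discard equilibration and measure speed over 50 Monte Carlo steps throughout, so that the curves are comparable.
5. Fit φ·exp(−τ/τp) to the directional autocorrelation at nonzero lags τ, and inspect the fit before quoting the persistence time τp. HCC38 cells gain both speed and persistence with density, which neither version reproduces. For a qualitative match, use a suitably tuned pseudopod model with both pulling and tip adhesion.
6. Accept a speed-up that holds in the constrained series. Record one that does not as dependent on the connectivity setting.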